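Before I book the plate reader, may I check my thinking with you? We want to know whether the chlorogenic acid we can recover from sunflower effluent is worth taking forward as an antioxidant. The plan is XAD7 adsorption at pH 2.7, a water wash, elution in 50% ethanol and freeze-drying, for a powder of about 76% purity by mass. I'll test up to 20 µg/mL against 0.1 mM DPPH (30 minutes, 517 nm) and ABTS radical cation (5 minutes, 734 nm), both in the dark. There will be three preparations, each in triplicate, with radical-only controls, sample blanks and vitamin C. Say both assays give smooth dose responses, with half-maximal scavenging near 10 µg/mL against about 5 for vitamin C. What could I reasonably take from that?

I'd take it forward: your powder would be a good radical scavenger in these assays, about half as potent as vitamin C by mass. I do wonder about the unidentified 24%, so let's check the numbers. At 10 µg/mL you have 7.6 µg/mL chlorogenic acid, or about 21 µM, against 28 µM vitamin C. At roughly two radicals per molecule, that accounts for most of the 50 µM DPPH consumed. The remainder would need to be several times more potent to dominate, and there's no missing activity to suggest suppression. Related phenolics may contribute a little, so quote the value per mass of powder, and go ahead and book the reader.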